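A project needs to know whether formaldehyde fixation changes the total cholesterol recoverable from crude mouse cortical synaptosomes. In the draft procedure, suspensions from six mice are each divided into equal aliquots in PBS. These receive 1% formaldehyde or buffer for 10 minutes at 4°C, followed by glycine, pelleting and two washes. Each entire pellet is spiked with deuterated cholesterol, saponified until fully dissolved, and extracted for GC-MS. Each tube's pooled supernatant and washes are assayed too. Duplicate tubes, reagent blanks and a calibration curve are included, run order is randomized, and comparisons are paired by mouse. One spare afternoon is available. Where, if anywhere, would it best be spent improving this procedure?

During ten cold minutes in formaldehyde, a cholesterol molecule stays in its membrane while nearby proteins and amine-bearing lipids react. It has no amine of its own and is not expected to form a stable crosslink. The plausible effect is indirect, with crosslinked material shielding it from solvent. That would be troublesome in a simple extraction, because a freely dissolved deuterated standard would be recovered more easily than the trapped analyte. Here the whole pellet is saponified until dissolved, so both forms share one solution before extraction and suffer the same subsequent losses.

Before that point, the molecule has to get through glycine addition, pelleting and two washes. Fixed synaptosomes may pack differently, clump or shed different amounts of small membrane fragments, and cholesterol leaving in those fragments could look like a chemical loss. The pooled supernatant and washes catch it, however, so redistribution would appear as a lower pellet value with a matching gain in the liquid. Clumping cannot bias sampling either, because the aliquots are divided before fixation and each pellet is used in full.

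While tubes wait for the centrifuge or the instrument, there is little opportunity for a difference to develop. Cholesterol is stable over brief cold handling, and enzymatic turnover in the unfixed aliquot should be negligible relative to the membrane pool. Myelin and other contaminants in a crude preparation contribute cholesterol, but both aliquots from a mouse inherit the same mixture, and pairing accounts for variation between preparations. Randomization keeps instrument drift from tracking treatment, while duplicates, blanks and calibration cover handling scatter, background and response. Six pairs may not resolve a very small effect, but the confidence interval on the paired difference will show that limit.

None of these routes leaves a gap that an extra afternoon would usefully close for a question about total recoverable cholesterol. Run the procedure as drafted and give the time to something else.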